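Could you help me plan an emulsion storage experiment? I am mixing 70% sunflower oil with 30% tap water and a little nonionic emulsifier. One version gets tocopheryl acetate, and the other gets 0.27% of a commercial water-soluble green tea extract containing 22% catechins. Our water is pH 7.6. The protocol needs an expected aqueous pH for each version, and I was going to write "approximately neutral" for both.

That is reasonable for tocopheryl acetate, which stays in the oil, but pencil in pH 4 to 4.5 for the tea. Catechins are very weak acids, yet they make up only 22% of your powder. Suppliers have reason to acidify the rest to preserve them, and a few percent of food acid could use up your water's bicarbonate.

1. Look for acidulants, carriers and a solution pH on the supplier's specification.
2. Work out what the water receives. Here, 0.27% divided by 0.30 is 0.9%, or about 9 g/L.
3. Dissolve 0.90 g of your lot in 100 mL of your tap water and put the measured pH in the protocol. This step matters most, because my estimate has a thin basis and your brand may be much less acidic.
4. Separate some water from the finished emulsion and check it at room temperature against an extract-free version.
5. Add a control acidified to match the tea version. Acidity changes metal solubility and catechin stability, so storage differences could otherwise be wrongly credited to the choice of antioxidant.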